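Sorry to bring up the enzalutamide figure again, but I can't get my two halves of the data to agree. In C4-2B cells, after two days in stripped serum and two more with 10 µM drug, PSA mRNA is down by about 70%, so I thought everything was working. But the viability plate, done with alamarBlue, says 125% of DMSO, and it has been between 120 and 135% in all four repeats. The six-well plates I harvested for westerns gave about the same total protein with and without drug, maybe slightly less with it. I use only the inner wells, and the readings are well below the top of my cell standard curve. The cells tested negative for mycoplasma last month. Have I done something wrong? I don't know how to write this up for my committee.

I doubt you've done anything wrong, and the two results can both be true. Enzalutamide can raise the alamarBlue signal in prostate cancer monolayers in stripped serum without adding cells, though the mechanism is uncertain. PSA mRNA shows that the drug is inhibiting the androgen receptor, while alamarBlue measures dye reduction, which depends on metabolism as well as cell number. With protein flat or slightly down, the likeliest explanation is a similar number of cells, each reducing more dye, which an untreated standard curve can't reveal. Little growth inhibition is also unsurprising in castration-resistant C4-2B cells after only two days of drug in stripped serum.

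To settle it, repeat the plate, read alamarBlue, then fix and count Hoechst-stained nuclei in the same wells. Add fixative directly to the medium, as these cells detach easily. Include cell-free wells with drug and DMSO to exclude chemical interference, though clean blanks won't rule out a change within the cells. Flat or lower counts would confirm more signal per cell, while higher counts would call for an EdU check of proliferation. Use counts or DNA content as your main measure of cell number with this drug. For a growth figure, count after five to seven days, with and without 1 nM DHT, refreshing medium and drug midway.

For now, label the axis "resazurin reduction (% of DMSO)", show all four repeats and write something like this: "Enzalutamide lowered PSA mRNA by about 70%, consistent with androgen receptor inhibition. Resazurin reduction rose by 20 to 35% without an increase in total protein in parallel cultures, suggesting greater reducing activity per cell rather than increased growth. Direct cell counts will test this." That is a perfectly respectable result to bring to a committee.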